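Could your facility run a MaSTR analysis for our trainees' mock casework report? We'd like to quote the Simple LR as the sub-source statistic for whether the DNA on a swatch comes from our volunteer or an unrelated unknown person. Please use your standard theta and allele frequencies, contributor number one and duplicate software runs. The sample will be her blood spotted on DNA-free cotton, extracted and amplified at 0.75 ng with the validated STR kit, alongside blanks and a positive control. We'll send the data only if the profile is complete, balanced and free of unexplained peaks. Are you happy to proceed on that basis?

What you would send us is a set of allele calls and peak heights. MaSTR uses these to weight possible genotypes, and the Simple LR compares the probability of the profile if your volunteer is the source, given her reference genotype, with its probability if an unrelated person is. Quoting that as your statistic depends on the profile representing the swatch, the contributor number being right and the propositions matching your wording.

Blood from one person on DNA-free cotton is single-source by construction. Contamination could undo that, but the blanks and your exclusion of profiles with unexplained peaks address it, while the positive control shows that amplification and typing worked. Setting the contributor number to one is therefore well supported. Dropout would be a concern with scarce or degraded template, but 0.75 ng is an ordinary input for a validated kit, and you will send only a complete, balanced profile.

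With such data, essentially all the weight should fall on one genotype at each locus. The LR should then be close to the reciprocal of the theta-adjusted match probability under our standard frequencies. The software samples randomly, so runs can differ, but there is little ambiguity here to make them do so, and the duplicates you have requested will show their agreement.

The remaining question is whether a Simple LR can carry the sub-source label. In a mixture, a ratio attached to one particular component can differ from the ratio for being any of the contributors, because there are several positions the person could occupy. With one contributor there is only one position, so that distinction disappears. Your alternative is explicitly an unrelated person, which matches the calculation, and you are asking only whose DNA it is, so nothing rests on proving the body fluid or how it reached the cotton. Selecting a clean profile would bias an assessment of overall laboratory performance, but it does no harm to this training report.

We are happy to proceed as you propose, and your trainees can quote the Simple LR as the sub-source statistic.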